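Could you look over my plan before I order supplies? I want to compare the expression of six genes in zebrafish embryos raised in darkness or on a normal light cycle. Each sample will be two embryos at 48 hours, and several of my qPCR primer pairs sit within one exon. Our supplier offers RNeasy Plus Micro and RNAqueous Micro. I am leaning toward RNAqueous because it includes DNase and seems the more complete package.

Choose RNeasy Plus Micro. At this input, its gDNA Eliminator column alone removes nearly all genomic DNA. RNAqueous's DNase can leave enough to inflate your readings, and some may survive redigestion.

That ranking comes from one laboratory, so check your preparations. Run 2 ng of RNA without reverse transcription against a multicopy repeat and a reference gene whose primers amplify genomic DNA, including no-template controls. The repeat catches residue the gene misses. A weak repeat signal alone means traces. If both amplify, add heat-labile double-strand-specific DNase and retest.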